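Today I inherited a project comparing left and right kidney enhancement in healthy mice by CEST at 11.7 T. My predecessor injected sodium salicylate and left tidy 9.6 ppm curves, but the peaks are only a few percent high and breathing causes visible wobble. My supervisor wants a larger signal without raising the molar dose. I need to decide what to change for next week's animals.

More smoothing won't enlarge the signal, and I shouldn't treat direct salicylate injection as the ceiling. Aspirin DL-lysine starts out invisible, but esterases convert it within minutes, and it seems to reach the kidney more effectively. Switching could roughly triple the peak and steepen the rise. Little evidence backs that factor, so I'll keep an equimolar salicylate group to test it.

I'll dissolve the aspirin salt freshly in sterile water to 300 mM (about 98 mg/mL). The 100 µL intravenous dose is high, near 240 mg/kg of aspirin, so a tolerability check comes first.

Ahead of dosing, I need a B0 map, unsaturated M0 images and ±9.6 ppm baselines, with 3 seconds of 6 µT saturation every 10 seconds. Afterward I'll alternate offsets for 60–70 minutes, covering the peak at 30–40 minutes.

My readout is 1 − Mz(+9.6 ppm)/M0 minus its baseline average, Mz being the saturated signal. A running mean of about 20 images should calm the wobble, though I'll shorten it if it blurs the rise. Muscle ought to stay level throughout.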